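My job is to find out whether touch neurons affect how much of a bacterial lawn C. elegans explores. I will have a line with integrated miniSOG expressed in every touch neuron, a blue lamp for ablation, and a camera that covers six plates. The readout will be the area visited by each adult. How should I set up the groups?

The usual worry would be mosaic animals with some neurons lacking the construct, but this line is integrated and expresses in all of them.

I am less comfortable with simply leaving some carriers unlit and calling them normal. That assumes an installed tool has no effect until triggered. If it already does some of the damage, triggering it has less left to reveal. I remember the conditional Atf4 mouse, in which the DNA inserted to permit later deletion disrupts the gene on its own. The controls already lack the protein, and deletion looks harmless.

My unlit carriers could be in that position. Slow worms would probably cover less lawn, so I might get two equally small territories and miss the neurons' role in exploration.

Touch-neuron miniSOG can impair crawling even in the dark, though the cause is unknown and other labs' results are mixed. I need to check this line, for area as well as speed. I will run carriers and background-matched noncarriers, each with and without light, plus a mec-4 mutant to confirm that I can detect slowing. All will be hermaphrodites on food, protected from vibration and settled for 30 minutes. If dark carriers underperform dark noncarriers, I will seek another line before interpreting any match between siblings.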